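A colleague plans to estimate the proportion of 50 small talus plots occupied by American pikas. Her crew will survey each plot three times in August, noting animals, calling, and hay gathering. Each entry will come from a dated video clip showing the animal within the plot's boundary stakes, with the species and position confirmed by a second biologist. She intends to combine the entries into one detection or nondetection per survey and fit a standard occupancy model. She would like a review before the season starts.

The step worth examining is the pooling. When pika surveys rely on calls, scat, and haypiles, giving each sign its own true and false detection probabilities lowers estimated initial occupancy by about a quarter compared with the pooled model. Such surveys should report both estimates, since neither is known to be the more accurate. An observer might, for instance, place a neighbor's call inside the plot or take old hay for new.

In this plan, however, every entry rests on an independently checked video. The image establishes the species, the date establishes that the animal is there this season, and the stakes establish that it is inside the plot. Even the calling and haying records show the pika responsible. All the evidence is therefore unambiguous, and there is no false detection rate left to estimate.

The crew will sometimes fail to film a resident, and the standard model uses the three surveys to allow for that. She should pool the entries and fit it as planned.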